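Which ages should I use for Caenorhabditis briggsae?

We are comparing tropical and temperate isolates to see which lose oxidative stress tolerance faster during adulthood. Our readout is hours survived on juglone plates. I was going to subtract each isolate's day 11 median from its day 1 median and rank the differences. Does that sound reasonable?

That subtraction could miss the decline. In C. elegans, juglone resistance can peak around day 3, with day 1 adults dying sooner than even day 12 adults. Higher early uptake is an untested explanation, and defenses may also really strengthen. Findings vary among labs and may not transfer to your species, so pilot days 1, 3, 5, 8 and 12 in each isolate. Expose all ages together and calculate losses from each isolate's own maximum. Check the age order with paraquat and heat before claiming anything about general tolerance.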